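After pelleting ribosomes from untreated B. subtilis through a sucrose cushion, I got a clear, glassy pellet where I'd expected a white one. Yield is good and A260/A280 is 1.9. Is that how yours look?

Clear and glassy is just how a clean ribosome pellet should look. White or opaque material is usually debris, membranes or aggregated protein. An A260/A280 of 1.9 is also right for ribosomes, so with a good yield you can carry on.

- If you have pellets still to resuspend, rinse them briefly with cold buffer and let them rock in a small volume at 4°C for an hour or more. Avoid vortexing, and clear the suspension for ten minutes in a cold microfuge.
- For concentration, one A260 unit is about 24 pmol of 70S. Snap freeze small aliquots and store them at −80°C.

Next time, mark where the pellet will form before spinning, because it can be nearly invisible once drained.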